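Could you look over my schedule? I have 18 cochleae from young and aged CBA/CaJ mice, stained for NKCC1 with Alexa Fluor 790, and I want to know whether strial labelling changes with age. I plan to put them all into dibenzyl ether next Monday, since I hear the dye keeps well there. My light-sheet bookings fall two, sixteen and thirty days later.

You could end up reporting storage background as NKCC1. Beyond a week or two in dibenzyl ether, the stria itself starts fluorescing at 647 nm and particularly 790 nm, sometimes outshining the antibody. A stable dye offers no protection against that.

Clear six cochleae, mixing ages, about three days before each booking, and image them within a week. Keep the remainder refrigerated in the dark in PBS with azide, checking this untested hold with no-primary controls. Alternatively, clear everything in ethyl cinnamate, after confirming that NKCC1 shows through the remaining pigment. Either way, avoid rocking, which can tear the organ of Corti.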